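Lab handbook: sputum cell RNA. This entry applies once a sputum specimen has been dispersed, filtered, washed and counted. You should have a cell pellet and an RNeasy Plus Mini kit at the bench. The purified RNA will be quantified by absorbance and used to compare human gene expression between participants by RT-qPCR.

1. Add 350–600 µL of RLT Plus per million-cell aliquot to lyse the human cells.
2. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Otherwise, bacteria probably survive, carrying DNA past the eliminator and inflating absorbance.
3. Spin at 12,000 × g for 1 minute to settle debris.
4. Run the supernatant through the gDNA eliminator to capture released DNA, then purify the flow-through. Omit DNase, since repeated digestion degrades RNA.
5. Evidence is limited, so confirm clearance by universal bacterial PCR without reverse transcription, including a no-template control.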